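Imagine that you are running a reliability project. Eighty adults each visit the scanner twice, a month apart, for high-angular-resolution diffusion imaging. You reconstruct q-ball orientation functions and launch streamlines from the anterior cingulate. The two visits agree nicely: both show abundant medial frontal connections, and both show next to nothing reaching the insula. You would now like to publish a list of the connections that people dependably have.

These maps arise from water diffusing along all the fibers in a voxel, with the biggest bundles contributing the biggest lobes. Beside the anterior cingulate, those bundles run front to back, and they sweep streamlines away from the smaller lateral route. The anatomy is the same at both visits, so the error repeats too.

Once you have seen that dominance in your own data, make use of consistency between people. Take one visit and align everyone's voxels and orientations. Sample a few hundred common directions in the crossing white matter, staying clear of the gray–white boundary. For every voxel and direction, find the standard deviation across participants. Now divide each person's native-space amplitude by that number, and retrack with the same settings. Faint orientations that vary little are promoted. Repeat this for the other visit.

You should see selective insular and ventrolateral prefrontal gains, along routes known from monkey tracers. Equal gains everywhere suggest flattening. Publish the original maps too, because support is limited and sharper reconstructions may behave differently.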